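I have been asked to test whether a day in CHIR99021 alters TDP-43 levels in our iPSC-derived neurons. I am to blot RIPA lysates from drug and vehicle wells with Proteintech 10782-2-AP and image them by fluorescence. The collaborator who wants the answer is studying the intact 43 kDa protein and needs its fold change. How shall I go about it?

A hasty "TDP-43 is unaffected" would overstate a flat result, since this antibody can miss the 35 kDa fragment, which this drug lowers in SH-SY5Y cells. For that band, I'd compare it with Abcam ab57105 on our own lysates, including a knockdown, because findings differ between labs and ab57105 has no established advantage in neurons. My collaborator needs only the intact protein, though, and either antibody serves for that. I'll keep 10782-2-AP, normalize the unsaturated band to a loading control, and report the fold change as full-length TDP-43.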